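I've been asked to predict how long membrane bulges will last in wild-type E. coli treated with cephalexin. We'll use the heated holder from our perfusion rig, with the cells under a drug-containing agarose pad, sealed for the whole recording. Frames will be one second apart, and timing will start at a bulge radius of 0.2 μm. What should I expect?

A flimsy attachment makes me ask whether anything will wash over it, because liquid can remove what preparation left in place. Aerogel implant sections can come off slides in staining baths, leaving holes that resemble resorption.

My equivalent would be a bulge torn from its cell. Under perfusion that can happen, and the freed bulge stops growing and persists, which probably helps stretch measured lifetimes. But this needs moving liquid. My drug is already in a sealed pad, and the holder supplies only warmth, so there is no current to pull on anything.

I expect ordinary pad behaviour, with bulges enlarging and bursting near a radius of 0.9 μm after about three minutes. Individual lifetimes should scatter roughly exponentially. I'll time them to rupture as usual and report bootstrap intervals.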